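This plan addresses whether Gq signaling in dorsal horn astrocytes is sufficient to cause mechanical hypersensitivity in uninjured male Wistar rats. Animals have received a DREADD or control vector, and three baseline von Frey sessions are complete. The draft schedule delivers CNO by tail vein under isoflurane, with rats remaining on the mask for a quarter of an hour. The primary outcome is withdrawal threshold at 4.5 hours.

Most analysts would simply compare the vectors, trusting shared anesthesia to cancel out. However, early touch and movement appear to determine whether astrocyte activation strengthens or weakens nociceptive synapses, so this schedule could leave nothing to detect after waking.

We will instead inject habituated, conscious rats intraperitoneally and allow immediate free movement, logged for 15 minutes. The primary estimate will be mean DREADD change from baseline minus mean control change. Because supporting evidence is limited, a secondary anesthetized arm containing both vectors will check our prediction of near-baseline thresholds.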